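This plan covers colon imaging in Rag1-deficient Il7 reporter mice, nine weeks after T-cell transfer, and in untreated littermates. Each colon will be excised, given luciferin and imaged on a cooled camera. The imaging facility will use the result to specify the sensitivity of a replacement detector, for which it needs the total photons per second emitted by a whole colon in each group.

The endpoint will be total photon flux per colon, with no correction for cell number.

Interpretation becomes difficult in this model when light or normalized mRNA is taken as expression per cell. Transfer thins the colon wall and reduces light while modestly raising Il7/β-actin, although results vary between labs. A study of gene regulation would therefore need to check both in the same mice, together with epithelial size.

Here the facility needs only the light that the whole organ emits. A dimmer colon places the same demand on a detector whether it has fewer producing cells or less output from each. Dividing by cell number would remove part of the quantity requested.

We will match luciferin concentration, time from excision to imaging, temperature and camera settings across groups. We will exclude saturated exposures, draw a region around each entire colon and subtract background. Each mouse will contribute one value. We will give the facility each group's mean and range, and base the sensitivity requirement on the dimmest colons.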